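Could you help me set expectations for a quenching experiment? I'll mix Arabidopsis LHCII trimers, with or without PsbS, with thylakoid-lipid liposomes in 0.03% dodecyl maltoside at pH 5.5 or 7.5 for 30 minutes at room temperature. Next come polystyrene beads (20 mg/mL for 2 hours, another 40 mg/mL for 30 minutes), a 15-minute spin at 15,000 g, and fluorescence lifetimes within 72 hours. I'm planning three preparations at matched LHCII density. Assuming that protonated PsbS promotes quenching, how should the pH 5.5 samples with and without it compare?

My first thought is whether the preparation could damage LHCII enough to change its lifetime by itself. Detergent and beads can remove pigment, and acid can convert chlorophyll to pheophytin. However, 0.03% dodecyl maltoside is mild, the lipids stabilise the trimers, and the chlorophylls are held within the protein. A few hours of handling at pH 5.5 should cause little loss, and cold, dark storage should preserve the samples for 72 hours. Both acidic samples also get the same treatment, so damage would have to be substantial and unequal to mislead me. Uncoupled chlorophyll would tend to add a long component of roughly 5 to 6 ns, which would be recognisable. I don't expect this to change the comparison.

I also wonder about LHCII quenching itself as it clusters in the bilayer, especially at low pH. That will probably pull the control below the roughly 3.5 to 4 ns typical in detergent. To hide PsbS, though, it would have to approach maximal quenching, which is unlikely at moderate loading. Matching the density makes this a shared baseline, and the spin removes large unincorporated aggregates.

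I therefore expect the pH 5.5 samples with PsbS to decay faster than those without it, with more amplitude in the short components and a lower amplitude-weighted mean lifetime. As a rough expectation, I would look for a reduction of a few tens of percent, depending on PsbS incorporation and LHCII density. The gap should be much smaller at pH 7.5.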